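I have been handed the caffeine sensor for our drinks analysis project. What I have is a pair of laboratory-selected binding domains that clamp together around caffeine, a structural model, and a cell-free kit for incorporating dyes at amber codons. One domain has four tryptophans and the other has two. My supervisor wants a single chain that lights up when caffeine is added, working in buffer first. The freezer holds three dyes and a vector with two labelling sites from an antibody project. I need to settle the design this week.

The signal in such an assay is only the quenching that binding undoes. Making the empty sensor darker gains me nothing if the full sensor darkens just as much.

That argues against using the vector as it stands. Two dyes help some antibody sensors, but a linker dye here could quench its neighbour whether caffeine is present or not. Double amber suppression would also cost yield, though I would avoid it even with protein to spare. I would reconsider if binding clearly forced the dyes apart.

Order matters too, because tryptophan has to contact the dye. I will check accessibility in the model and, unless its tryptophans are buried, put the domain with four first.

My chain will have one amber codon in a short N-terminal tag, about eight flexible residues, the richer domain, about fifteen flexible residues, and the other domain. A C-terminal purification tag will let me discard truncated products. I will begin with ATTO520.

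Then I need readings at one sensor concentration: F0 without caffeine, Fsat at saturation, a solvent control, and Fden in 7 M guanidine hydrochloride with 100 mM DTT. My response is Fsat/F0, my estimated ceiling is Fden/F0, and the fraction released is (Fsat − F0)/(Fden − F0).

If the ceiling is near one, there is little quenching, so I will change the dye or its position. If it is high and little is released, I will work on release instead of adding quenchers. After that I will titrate caffeine and fit a four-parameter logistic curve to confirm saturable binding.

I should promise only modest brightening, perhaps tens of percent, and never quote the ceiling as the response. These rules come from one other domain pair and the mechanisms are inferred, so spare reagent goes to the reverse order and the other dyes.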